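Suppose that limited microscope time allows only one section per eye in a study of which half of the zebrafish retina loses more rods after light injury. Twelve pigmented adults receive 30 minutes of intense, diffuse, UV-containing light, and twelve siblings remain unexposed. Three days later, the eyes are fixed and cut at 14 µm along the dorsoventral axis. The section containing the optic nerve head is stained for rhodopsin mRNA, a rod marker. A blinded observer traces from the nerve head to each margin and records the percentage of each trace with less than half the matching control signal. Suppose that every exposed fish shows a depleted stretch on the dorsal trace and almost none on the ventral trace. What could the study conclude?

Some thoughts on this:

The observer records where rhodopsin signal falls below half the control level, so we first need faint staining to mean missing rods. Injured rods can reduce transcription while remaining alive. Intense light does kill rods within three days, making real loss likely, although the stain could exaggerate its extent. Melanin could obscure some signal, and sections can stain unevenly, but neither readily explains a discrete gap on the same side of twelve exposed fish when compared with pigmented siblings.

A single section also leaves the nasal and temporal retina unseen. That limits us to one meridian, but it is the same meridian in every fish and runs along the axis we care about, so the comparison remains useful.

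We then have to turn dorsal trace into dorsal half, which works only if the nerve head sits in the middle. In zebrafish, it lies ventral to the centre. The dorsal trace is therefore longer and includes the central retina, while the ventral trace covers more peripheral tissue. Even diffuse light enters through the eye's optics and need not injure the centre and periphery equally. Suppose, for illustration, that the nerve head lies 40% of the way from the ventral margin, and a lesion spans 40% to 60%. We would score a third of the dorsal trace as depleted and none of the ventral trace, although both halves were equally damaged. Percentages do not correct the misplaced boundary, and every fish would repeat the error.

We can conclude that rhodopsin signal is depleted dorsal to the nerve head in this plane, but there is a substantial risk of mistaking central damage for dorsal damage. Before naming a half, we should rescore the existing images around the midpoint of the full margin-to-margin arc, and check with a nuclear counterstain that the depleted stretch has lost rod nuclei. Only an asymmetry that remains would support greater dorsal rod loss along this meridian.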